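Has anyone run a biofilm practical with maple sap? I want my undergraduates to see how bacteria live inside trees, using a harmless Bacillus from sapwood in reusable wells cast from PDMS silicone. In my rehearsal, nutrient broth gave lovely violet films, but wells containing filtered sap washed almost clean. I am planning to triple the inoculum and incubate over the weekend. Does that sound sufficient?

Try changing the well bottoms before either of those. Inside a tree, your organism meets walls rich in cellulose, whereas bare silicone is water-repellent. Success in broth doesn't mean it can grip that material in sap, and extra cells may just wash away too.

You can imitate the wall using carboxymethyl cellulose coupled to dopamine, which acts as the glue. Prepare 0, 5, 10 and 20 mg/mL solutions in water, mix 20 µL of 1 M NaOH into each mL, and leave them in the wells overnight at 37°C. Rinse three times. Water droplets should now spread more, with the contact angle roughly halved.

Rehearse again with both liquids, starting at OD600 0.1 and allowing 24 hours at 28°C. Check turbidity in case the cells really are starving. Apply 1% crystal violet for 25 minutes, wash three times, and measure the purple fraction of ten fields. The coating itself may stain, so choose the concentration that best distinguishes inoculated from sterile wells.

This has scarcely been tested across species, so confirm it before writing your handout.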